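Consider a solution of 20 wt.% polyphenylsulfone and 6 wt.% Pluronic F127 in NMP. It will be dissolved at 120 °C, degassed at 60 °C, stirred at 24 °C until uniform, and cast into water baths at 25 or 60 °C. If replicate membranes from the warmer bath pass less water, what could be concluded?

The comparison relies on a heated blend being homogeneous once cooled. Blends that separate on heating can remain split even at ambient temperature, confounding whatever follows, but only if they hold enough additive. With 10–15 wt.% F127, this one is two-phase from 20 °C to about 200 °C, and needs chilling to about −16 °C and an unheated return before casting.

Here there is only 6 wt.%, well below the room-temperature limit of about 10. Both baths therefore receive the same single-phase solution. Prepare and cast it as planned, and conclude that the warmer bath lowers water flux for this formulation.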